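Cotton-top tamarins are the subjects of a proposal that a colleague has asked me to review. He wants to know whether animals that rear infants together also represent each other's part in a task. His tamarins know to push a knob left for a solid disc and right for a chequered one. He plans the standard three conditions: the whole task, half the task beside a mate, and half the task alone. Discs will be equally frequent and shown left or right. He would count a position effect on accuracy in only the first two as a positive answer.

Most people would begin as he does, by calculating three difference scores and looking for a zero in the solo condition. Yet an animal that pushes for every disc gets all go trials right and all no-go trials wrong. It scores 50% in both positions and delivers that zero automatically.

Capuchins with only two-choice training behave this way on joysticks, and constant responding also occurs in manual tasks with marmosets, capuchins and Tonkean macaques. He should plan for it in tamarins. Outcomes differ from lab to lab, so his first table should give his own animals' absolute accuracy and go and no-go response rates. A go rate clearly above the no-go rate allows him to estimate the solo effect directly.

For animals near 100% on both, go/no-go training is the first thing to try. Brown capuchins on joysticks improve partly, withholding on around a third of no-go trials, and then show the effect without a partner. The training is untested in tamarins with knobs, so a solo effect here is possible but not assured.

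1. Start with central discs, giving 20 forced trials (10 each) and then blocks of 40. Reward correct pushing and correct withholding, and impose a 5 s timeout after errors. The capuchin reward is one 45 mg pellet.
2. Extend the response window gradually from 1 s to 5 s, requiring two consecutive blocks at 80% or better for each increase.
3. Precede every test with 20 forced trials, followed by blocks of 10 until 8 are correct.
4. Give 40 balanced left and right trials with withholding rewarded and 40 with it unrewarded, in varying order, to control for how the joint task pays.
5. Verify selective withholding during testing, then model accuracy with a binomial mixed model that has subject as a random effect.

I recommend that he add this training to the timetable now, report withholding and absolute accuracy beside each difference score, and restrict any social interpretation to tamarins that withhold selectively alone.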